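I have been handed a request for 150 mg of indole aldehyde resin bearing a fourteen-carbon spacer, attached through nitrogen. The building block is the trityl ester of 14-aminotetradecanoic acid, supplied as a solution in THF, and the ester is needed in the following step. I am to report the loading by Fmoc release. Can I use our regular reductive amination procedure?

The chain and the resin remind me of the unprotected ω-amino acids. Those dissolve poorly in the usual solvents, so they are loaded from acetic acid/methanol, where choosing sieves over orthoformate roughly triples the loading.

My compound, though, is a trityl ester, and it is already in solution. I have no need for acetic acid to dissolve it, and acetic acid/methanol could strip off the very group I have been asked to preserve. The advantage of sieves in that mixture gives me no reason to alter a reaction run near neutrality.

I will swell the resin in THF, add the amine solution and trimethyl orthoformate, and allow our normal time for imine formation. I will then reduce under our usual near-neutral conditions, working in the hood and collecting any cyanoborohydride liquors as cyanide waste. All the washes will be free of acid. A sample will be Fmoc-protected, washed, dried and assayed against unloaded resin. I am going ahead with the regular procedure.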